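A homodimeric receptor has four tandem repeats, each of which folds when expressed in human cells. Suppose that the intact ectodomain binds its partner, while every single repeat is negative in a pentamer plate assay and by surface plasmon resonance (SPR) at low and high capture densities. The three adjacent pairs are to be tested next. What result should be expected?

Larger constructs are being made because the pieces of a dimer appear inactive. Such a move is premature when the inactivity belongs to one assay alone. A plate-negative domain can retain almost full affinity by SPR, perhaps because fragments pair on the chip or because nothing is washed away.

That mistake requires a fragment that has never reached the chip. Here all four are tested there, including at high density, so a site needing more than one repeat is a reasonable hypothesis.

If two neighbours form the site, their pair should bind and the others should not. Make repeats 1–2, 2–3 and 3–4 as planned, and compare them with the intact ectodomain.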